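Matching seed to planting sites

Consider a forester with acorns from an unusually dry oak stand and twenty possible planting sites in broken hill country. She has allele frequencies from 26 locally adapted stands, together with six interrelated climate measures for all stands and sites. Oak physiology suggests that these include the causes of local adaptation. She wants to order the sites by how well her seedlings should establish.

The geometric genomic offset, dᵀBᵀBd/L, measures mismatch across L SNPs for a standardized climate difference d. Smaller values predict better establishment. Its usefulness depends on the effect matrix B, which she should build column by column, fitting one latent factor mixed model per climate measure.

Estimating all columns simultaneously avoids double-counting, but few stands and correlated predictors make those estimates unstable. The resulting ranking can be poorer than one from climate distance alone. Since the benefit of separate estimation awaits field confirmation, she should compare her ranking with climate distance and treat conflicts as uncertain.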